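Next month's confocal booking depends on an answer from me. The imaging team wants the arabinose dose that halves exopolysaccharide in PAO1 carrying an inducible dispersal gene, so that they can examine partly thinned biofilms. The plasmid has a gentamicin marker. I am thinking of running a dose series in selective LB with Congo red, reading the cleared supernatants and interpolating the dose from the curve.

Each point on my curve will come from the dye that centrifugation removes, which includes anything insoluble as well as what the matrix holds. Gentamicin precipitates Congo red in LB. My basis for that is bench experience that lacks a controlled comparison, and it is enough to change the plan. With precipitate counted as binding, half the signal need not mean half the matrix, and I could hand over the wrong dose.

So selection stops at the maintenance cultures. Every arabinose level, the uninduced culture and all references will use Lennox LB without gentamicin, with dye at 40 µg/mL except in the wild-type background tube.

After 3 days standing at 37°C, I will homogenize, spin for 5 minutes at 14,000 g and read OD490. The bound fraction is one minus the ratio of background-corrected supernatant to bacteria-free dye medium. Colony counts with and without gentamicin will show how well the plasmid persisted across doses.

The imaging team will get the dose that halves uninduced binding on this gentamicin-free curve.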